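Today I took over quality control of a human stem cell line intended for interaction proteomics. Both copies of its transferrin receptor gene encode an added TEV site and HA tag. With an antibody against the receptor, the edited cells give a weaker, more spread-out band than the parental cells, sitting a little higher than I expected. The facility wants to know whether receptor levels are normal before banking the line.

The natural first move is to repeat the blot with careful loading and wider densitometry boxes. That still assumes both receptor forms are detected equally. Even a small tag can smear a band and make normal abundance look significantly reduced, so I need to take the tag off before comparing.

First I will check that our antibody binds the portion retained after cleavage. I will lyse independent cultures of both lines without SDS, heating or cysteine-alkylating inhibitors, which inactivate TEV. Every lysate, parental included, will be split into protease and mock aliquots and incubated identically.

My pilot will use one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. I will increase enzyme or time until the receptor has no HA signal and runs as one band near the parental position. A partial digest would leave the question open.

Only then will I denature the samples and run all four conditions together. I will quantify each whole band region, smear included, normalize to loading, and verify that TEV has not altered the parental signal.

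For mock and cleaved samples separately, I will calculate R = mean edited signal / mean parental signal, with a confidence interval across cultures. The cleaved R is my abundance estimate. If R climbs to about one, the shortfall came from detection. If it stays low after complete cleavage, the line probably has less receptor, as some tags do cause.

The evidence for this artifact comes from one protein, its mechanism is unknown, and there is no correction factor to borrow. I will therefore also immunostain permeabilized cells with an antibody against the native receptor. Meanwhile, I will tell the facility that blot signal is reduced and abundance is unresolved.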